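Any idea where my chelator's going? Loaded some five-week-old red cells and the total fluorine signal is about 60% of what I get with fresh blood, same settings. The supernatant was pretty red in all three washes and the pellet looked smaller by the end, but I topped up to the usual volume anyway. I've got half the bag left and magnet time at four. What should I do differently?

Most of it is probably going out with the washes. Red supernatants and a shrinking pellet mean the stored cells are lysing and releasing their chelator, and topping up left you with fewer cells in the coil. Poorer loading of the survivors may contribute, but is less likely.

To check, measure the haematocrit of the last sample if you still have it. If it is about 60% of your usual value, cell loss explains the result. If it is near normal, suspect loading.

For four o'clock, I'd do this:

- Start with nearly twice as many cells, scaling up the ester and loading volume to match.
- Wash before loading until the supernatant is almost clear, so the most fragile cells go before you spend chelator on them.
- Load at 37 °C in isotonic buffer at pH 7.4 with 10 mM glucose, 5 mM pyruvate and, if available, 5 to 10 mM inosine. Stored cells are low in ATP, and pyruvate counters the block of glycolysis caused by formaldehyde from ester hydrolysis.
- Disperse the ester in buffer before adding cells, keeping DMSO below about 0.5%.
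- Spin at about 500 to 800 g for five minutes with a gentle brake and resuspend by inversion. Adding 0.5% BSA to the washes after loading helps protect the cells.
- Make up to your usual measured haematocrit, using a smaller or Shigemi tube if the volume falls short.

Aim to finish washing at about half past three. If you are still at 60% signal, about 2.8 times the scans will recover your usual signal-to-noise ratio. If signal per cell was low, use fresh ester stock and load 20 to 30 minutes longer, or switch to fresh blood if storage age isn't the point.

If signal per cell stays low and the bound peak is large, some calcium complex may be broadened out of sight, probably by protein binding. Wash an aliquot in calcium-free saline, freeze-thaw it and record at 37 °C, counting any broad peak about 7.3 ppm downfield of free chelator as calcium-bound.

Spin the intact sample straight after the run and check the supernatant for fluorine. In calcium-containing buffer, escaped chelator adds to the bound peak and can make old cells look far richer in calcium than they are.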